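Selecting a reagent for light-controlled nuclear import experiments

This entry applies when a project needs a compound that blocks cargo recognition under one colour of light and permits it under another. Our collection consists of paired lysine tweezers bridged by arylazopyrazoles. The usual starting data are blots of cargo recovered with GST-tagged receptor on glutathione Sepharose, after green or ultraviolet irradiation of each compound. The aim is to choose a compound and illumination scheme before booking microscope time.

1. Wash bait-free resin after exposure to cargo and compound. Yellow staining or added cargo retention makes that blot unusable, because adsorption can conceal inhibitors and favour non-sticking compounds.
2. Reassess every candidate by fluorescence anisotropy, which needs no resin. Establish KD by titrating receptor into 50 nM Cy5-labelled signal peptide.
3. Irradiate compounds at 520 nm for E or 365 nm for Z, then preincubate each at 20 µM with peptide for a set time. Tweezers may not dislodge receptor that binds first.
4. Titrate receptor containing matching peptide and compound, so that both stay constant.
5. Fit the quadratic binding equation and divide apparent KD by control KD. Seek a large shift for one isomer and little for the other, with separate confidence intervals, because unsaturated curves give uncertain fits.
6. Check intensity, free dye and aggregation, since artefacts can mimic differences.
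7. Verify switching with intact cargo before imaging. Validation is sparse, peptides may miss isomer effects, and preventing binding does not establish release of bound cargo.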